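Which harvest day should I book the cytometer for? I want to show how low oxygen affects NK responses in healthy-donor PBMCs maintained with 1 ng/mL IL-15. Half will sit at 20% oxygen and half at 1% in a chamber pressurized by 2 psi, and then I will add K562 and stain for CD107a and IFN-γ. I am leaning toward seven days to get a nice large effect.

Book day 3, when both CD107a and IFN-γ are lower in the hypoxic cultures. Waiting erases the suppression: by day 7, degranulation matches the control and IFN-γ is actually higher in hypoxia, so low oxygen would look harmless or even helpful.

Matching CD107a does not imply matching cytotoxicity, either. Enriched NK cells still kill poorly after a hypoxic week, despite degranulating normally. Challenge your whole PBMCs with K562 after three days, and add a direct assay of target death if you intend to say anything about killing.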